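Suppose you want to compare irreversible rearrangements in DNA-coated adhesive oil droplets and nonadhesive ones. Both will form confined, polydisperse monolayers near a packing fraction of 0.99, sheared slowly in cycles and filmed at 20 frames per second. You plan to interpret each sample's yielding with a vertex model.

How do the movies record a swap? One frame shows a flat contact, and the next shows none, even without adhesion. Collapse before the junctions touch is plausible but unproven.

How should each model trigger swaps? Use ℓ = α√((1−φ)/ρ), with measured packing φ and droplets per area ρ. The classical α ≈ 2 misses yield values, so fit the elongation where shape change absorbs half the shear, expecting roughly double.

What should you report? Give α as a calibration. If it requires ℓ√ρ ≥ 0.3, where simulations start failing, compare measured yielding at matched packing instead.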